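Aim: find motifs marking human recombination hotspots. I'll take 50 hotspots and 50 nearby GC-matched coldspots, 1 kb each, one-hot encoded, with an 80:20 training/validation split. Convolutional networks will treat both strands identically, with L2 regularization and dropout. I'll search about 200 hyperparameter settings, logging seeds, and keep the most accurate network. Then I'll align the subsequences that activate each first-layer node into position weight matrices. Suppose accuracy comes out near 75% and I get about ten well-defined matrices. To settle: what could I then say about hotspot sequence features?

I first count what the accuracy rests on. An 80:20 split of 100 sequences leaves 20 for validation, so 75% means 15 correct. A network guessing at random gets at least 15 about 2% of the time. Across 200 independent tries, I would expect about four such scores, with a roughly 98% chance of at least one. The networks will be correlated, but even 30 effectively independent tries give nearly even odds. So selecting the winner could readily produce 75% with no signal, and regularization, dropout and logged seeds do not prevent that.

Would ten crisp matrices reassure me? Each is built from subsequences chosen because they match a filter, so they resemble one another by construction. Even an untrained filter scanning random DNA can give a tidy logo. Real hotspot signals exist, notably the degenerate PRDM9 motif, but it is absent from many hotspots and common elsewhere. Forty training hotspots give little power to learn it from kilobase sequences.

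I could therefore say essentially nothing about hotspot sequence features from this result. The accuracy is compatible with chance, and the matrices are unvalidated candidates. I would use thousands of the tens of thousands of mapped human hotspots, with matched coldspots, and reserve whole chromosomes for a single final test. I would then check each motif for enrichment in those untouched sequences, with PRDM9 as a positive control. If limited to 100 sequences, I would use nested cross-validation and repeat the entire search on shuffled labels, expecting an inconclusive result.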